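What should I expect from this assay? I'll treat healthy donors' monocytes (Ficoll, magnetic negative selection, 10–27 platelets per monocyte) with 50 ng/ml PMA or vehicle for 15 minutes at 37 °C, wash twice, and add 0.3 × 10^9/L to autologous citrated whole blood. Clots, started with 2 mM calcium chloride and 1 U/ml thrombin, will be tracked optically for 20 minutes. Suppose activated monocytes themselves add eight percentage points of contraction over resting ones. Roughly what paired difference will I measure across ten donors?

The detail that stands out is the 10–27 platelets per monocyte. Platelets drive clot contraction and PMA activates them, so could they produce a difference that gets credited to the monocytes? They would have to add appreciably to the platelet activity already in the blood.

Taking 0.3 × 10^9/L as the final concentration of added monocytes, you will bring in about 3–8 × 10^9/L platelets. Healthy blood contains roughly 250 × 10^9/L, so that is an increase of about 1–3%, and the vehicle arm receives the same addition. What differs is only whether this small fraction has already seen PMA. That head start counts for little, because 1 U/ml thrombin strongly activates platelets throughout the clot in both arms. It also leaves little room for the pretreated platelets to amplify their effect by recruiting others, and the washes remove most of what they secreted during treatment. Their contribution is likely to be a fraction of a percentage point, too little to alter your expectation.

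You should therefore measure a mean paired difference of roughly eight percentage points, with greater contraction in the clots containing PMA-treated monocytes. For example, a donor whose clot contracts by 40% at 20 minutes with resting monocytes would reach about 48% with activated ones.

Individual donors will scatter around that difference, although pairing removes much of the baseline variation due to haematocrit, fibrinogen and platelet count. If the standard deviation of the paired differences were five points, for illustration, ten donors would give a standard error of about 1.6 and a 95% confidence interval of roughly 4 to 12 points. Run each donor's two conditions side by side, and report the mean of the ten differences with its interval.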